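A crab's hormone-storing pericardial organs, dissected around the molt, may seem to have released nearly all their ecdysis-triggering hormone. That reading is hasty. The hormone occupies small regions that easily tear away when the organs are fragile, while a control peptide spread throughout them barely changes.

Whenever a procedure tends to lose the very pieces that carry the signal, what remains misrepresents the whole. A control that escapes the loss gives no warning.

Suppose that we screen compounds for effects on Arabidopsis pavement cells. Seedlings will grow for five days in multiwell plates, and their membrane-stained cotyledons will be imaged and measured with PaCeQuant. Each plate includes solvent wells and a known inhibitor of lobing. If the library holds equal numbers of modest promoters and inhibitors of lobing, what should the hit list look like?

Here too, something must be recovered before it can be measured, and if recovery depends on the trait, the survivors will mislead. Segmentation is the dissection. PaCeQuant can under-represent large, highly lobed cells, probably because it outlines them less successfully, so these correspond to the torn regions. The reference inhibitor, like the control peptide, is little affected.

Expect a list that may lean toward inhibitors. Whereas tissue loss creates a difference in the crab, cell loss would erase one here, making promoters resemble solvent.

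Before calling a compound inactive, overlay the outlines on its raw images and count missed or split cells. Then draw a diagonal across each field and, blind to treatment, outline every complete, in-focus cell touching it in ImageJ. Compare area, circularity and solidity with solvent by both methods, treating plants as replicates. If detection depends on shape or the estimates disagree, use the semi-manual values.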